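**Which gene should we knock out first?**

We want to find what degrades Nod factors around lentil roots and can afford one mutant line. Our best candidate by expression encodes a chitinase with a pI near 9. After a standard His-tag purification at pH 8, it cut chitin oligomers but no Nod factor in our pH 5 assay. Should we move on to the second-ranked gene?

**Best answer**

That pattern can arise either because the protein cannot cleave your Nod factor or because its preparation and assay hide the activity. Chitin digestion can occur in both cases, so you risk discarding the right gene.

Before choosing, make another batch with cold lysis and nickel purification at pH 7.5. Combine the eluate immediately with its own volume of glycerol, then titrate to pH 7.0 with 500 mM sodium acetate, pH 4.0. Go directly to the assay, diluting heavily so that imidazole needs no dialysis. Use 0.25 µg/mL protein, 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA in 25 mM potassium phosphate, pH 7.0. Allow 12 hours at 37 °C, including an empty-vector control, then examine butanol extracts by C18 HPLC and mass spectrometry.

If acylated fragments appear, keep your candidate and test whether its knockout roots degrade less Nod factor. Support for this approach comes from only one protein, so if none appear, check pH 5 and 6, more enzyme and other Nod factors before demoting the gene.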